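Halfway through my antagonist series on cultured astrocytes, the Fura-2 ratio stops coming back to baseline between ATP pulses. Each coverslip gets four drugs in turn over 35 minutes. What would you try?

I'd switch to one antagonist per coverslip, with a control ATP pulse, a pulse in drug and a washout pulse. Most likely, 35 minutes of stimulation, UV and accumulating drugs is outrunning the cells' recovery, and carryover makes the later drugs hard to interpret anyway.

To find the cause, run your full protocol once with vehicle only, then image another coverslip for 35 minutes with buffer alone.

1. If only the ATP run drifts, recovery is incomplete, often because store-operated entry persists. Try 10 to 20 second pulses of about 10 µM ATP, with five minutes of washing between them. Check that the flow isn't slowing as reservoirs empty.

2. If neither drifts, suspect a drug. Reverse the order and see whether the problem follows one compound. Thapsigargin and CPA raise baseline by design, while 2-APB and U73122 can do so as side effects. Keep DMSO constant and at or below 0.1%.

3. If both drift, suspect light damage, dye behaviour or the bath. Reduce excitation, bin the camera, and sample every 5 to 10 seconds between pulses. A normal ratio in an unexposed field at the end implicates the light. Check temperature too, and use HEPES if your buffer isn't gassed.

Your existing raw traces may save you a run. A sustained rise at 340 nm with a fall at 380 nm suggests real calcium. If both fade, leakage or bleaching is making background errors matter more, so subtract background frame by frame. Loading with 2 µM Fura-2 AM for 30 minutes at room temperature also limits trapping in organelles, and recording cooler slows leakage.

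If even three pulses won't recover, use one per coverslip and compare drug and vehicle on sister coverslips. Your early responses are probably still usable, but repeat any drug tested after the baseline shifted, because subtracting the offset won't correct for altered stores or desensitisation.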